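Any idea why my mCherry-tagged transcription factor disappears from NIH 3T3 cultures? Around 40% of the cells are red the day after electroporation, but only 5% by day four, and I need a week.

Most likely it's ordinary plasmid loss. NIH 3T3 cells double about every 20 hours and don't replicate the plasmid, so expression peaks at one to two days and then fades. Your drop could be dilution alone, although the factor may be speeding it up.

To find out, electroporate plain mCherry in the same backbone alongside your fusion, and count red and total cells daily, ideally by flow cytometry with a viability dye. Absolute numbers matter because the percentage also falls when untransfected cells take over.

1. If both fade at a similar rate, the cause is dilution, possibly with promoter silencing. Integrate the construct, and use EF1a or CAG if you currently have CMV.

2. If fusion-positive cells die, or stay bright without multiplying, the factor is killing or arresting them. Use weaker or inducible expression. A DNA-binding mutant will tell you whether this reflects its transcriptional activity.

3. If the fusion fades faster but the cells divide normally, it's probably just shorter-lived than free mCherry. Brightening after four hours in 10 µM MG132 would support that. Continuous expression from an integrated copy helps, and immunostaining can detect low levels.

For a full week, I'd go straight to a doxycycline-inducible stable pool, which covers all three. PiggyBac works with your existing electroporation: use about three parts transposon to one part transposase, then start puromycin after 48 hours, typically at 1 to 2 µg/mL, confirmed by a kill curve. Select without doxycycline, then test 10 to 1,000 ng/mL and refresh your chosen dose every two days. Allow two to three weeks to make the pool, and use tetracycline-free serum so leaky expression doesn't select against it. Lentivirus is equally good if you're set up for it.

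If you need something sooner, sort red cells on day one and slow division with 0.5 to 1% serum, provided quiescence won't confound your readout. Expression should last longer, though it may still fade before day seven.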